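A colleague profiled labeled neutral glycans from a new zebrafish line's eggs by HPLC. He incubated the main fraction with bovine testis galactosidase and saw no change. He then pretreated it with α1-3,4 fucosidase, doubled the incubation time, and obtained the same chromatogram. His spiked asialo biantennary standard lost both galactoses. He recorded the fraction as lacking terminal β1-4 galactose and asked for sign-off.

**Review**

The conclusion should be changed to "resistant, unresolved." Egg glycans from this species may carry Galβ1-4Gal, which bovine galactosidase fails to cleave and which also stops fucosidase from reaching the antenna's fucose. Pretreatment therefore cannot exclude it, and his standard lacks that linkage to galactose.

He should look for surplus hexose by LC-MS and a Hex2HexNAc1dHex1 antenna by MS/MS. Linkage then requires a β1-4-specific enzyme verified on a capped glycan, authentic standards, or methylation analysis and NMR. Sign-off on absence must wait until every peak is excluded.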